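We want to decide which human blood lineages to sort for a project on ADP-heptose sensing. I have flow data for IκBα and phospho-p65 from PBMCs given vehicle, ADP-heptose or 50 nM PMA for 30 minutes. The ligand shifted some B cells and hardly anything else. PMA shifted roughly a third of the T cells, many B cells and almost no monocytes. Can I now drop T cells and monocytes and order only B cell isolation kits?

Wait on the order, because neither negative result has a working positive control yet. The main warning is in your T cells. PMA alone should activate NF-κB in nearly all of them. It is easy to excuse a third as normal without ionomycin, but that requirement belongs to outputs such as cytokine production. Protein kinase C can switch on IκB kinase without it. The quiet monocytes are expected and need another stimulus.

1. Overlay the PMA and vehicle T cell histograms. If the entire peak moved but overlaps vehicle, your threshold undercounted responders. If a large subset stayed put, check the PMA, incubation temperature and fixation.
2. Repeat with vehicle, 50 nM PMA, 100 ng/mL ultrapure LPS and ADP-heptose for every donor.
3. Prepare parallel cells primed for 16 hours with 1,000 U/mL IFN-γ, and test them with and without ligand. Priming can make T cells and monocytes responsive, in monocytes largely by inducing the adaptor TIFA.
4. Stimulate for 30 minutes in a 37°C water bath. Add ten volumes of fixative for 10 minutes at 37°C, permeabilize for 30 minutes on ice in methanol-based buffer, then block and stain.
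5. Identify T cells with CD3 and B cells with CD20. Approximate monocytes as HLA-DR-positive cells lacking both.
6. Accept the run when PMA shifts both lymphocyte populations in their entirety and LPS shifts monocytes. Require lower IκBα together with higher phospho-p65 against each lineage's own vehicle.
7. Now score the ligand, comparing primed samples with the priming-only control. Confirm monocyte responses by cytokine secretion, since IFN-γ itself raises their CD69.

Choose kits from that result. You may well need all three lineages if primed cells matter to the project. Support for these patterns is limited and comes from cells cultured overnight, so verify the controls in fresh cells if you will sort those.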